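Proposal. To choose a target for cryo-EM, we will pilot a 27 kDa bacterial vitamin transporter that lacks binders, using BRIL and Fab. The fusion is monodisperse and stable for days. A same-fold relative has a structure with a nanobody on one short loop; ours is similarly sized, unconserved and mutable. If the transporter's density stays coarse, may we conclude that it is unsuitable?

Review. Aggregation is the customary fear, but this fusion is monodisperse and stable.

The pilot, however, tests a specimen and its handle together. A handle that flexes degrades the averaged image of even a perfectly ordered specimen. Coarse density might thus reflect bending at the BRIL junctions, and the authors would abandon a tractable protein.

They should first try the relative's epitope. In one mitochondrial carrier, grafting gives side-chain detail that BRIL does not, probably through rigidity. For this fold that is only a suspicion, which a second pilot can test.

Transplant the entire epitope-bearing segment where the backbones agree, preserving register without linkers, and reproduce its supporting residues. Make the nanobody's framework compatible with the universal Fab, NabFab, and add that Fab and its elbow-stiffening nanobody. Confirm activity and coelution of all four, then compare the two pilots by detail in the transporter's helices.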